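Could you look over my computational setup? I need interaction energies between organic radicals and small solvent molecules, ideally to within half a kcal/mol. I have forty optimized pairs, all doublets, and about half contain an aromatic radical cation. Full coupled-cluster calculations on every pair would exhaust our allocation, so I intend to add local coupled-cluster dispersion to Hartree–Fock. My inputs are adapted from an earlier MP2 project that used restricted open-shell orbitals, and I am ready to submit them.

The usual approach is to keep one spin-pure determinant throughout, but that imposes on the whole energy a restriction needed only for dispersion. In your scheme, HFLD, this can cost several tenths of a kcal/mol for aromatic radical cations with water, and it offers no average gain for other typical radicals. Experience with MP2 is misleading here, because MP2 can rank the references in the opposite order.

I would change the plan as follows.

1. Run unrestricted Hartree–Fock (UHF) on each pair and on both fragments in the pair's basis. Subtract the fragment energies from the pair's energy.
2. Add HFLD dispersion computed with quasi-restricted orbitals (QROs). Make sure your script does not also pick up the QRO reference energy.
3. Compare ⟨S²⟩ with 0.75 for every pair and radical. Only where contamination is strong should you also compute QRO and restricted open-shell totals, which may then be better. An excess near 0.2 is a rough warning.
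4. Run DLPNO-CCSD(T) on a representative pair, preferably one where references disagree, since the evidence covers few chemical families.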